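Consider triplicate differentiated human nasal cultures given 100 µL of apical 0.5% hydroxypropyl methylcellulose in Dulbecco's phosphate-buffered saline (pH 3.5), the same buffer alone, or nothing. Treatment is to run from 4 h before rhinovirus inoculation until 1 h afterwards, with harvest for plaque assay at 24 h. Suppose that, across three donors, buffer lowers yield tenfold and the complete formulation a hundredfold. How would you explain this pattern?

The treatment is present when virus arrives and is removed an hour later, so its most direct opportunity is to reduce the number of cells initially infected. Rhinovirus capsids are acid-labile, losing infectivity below about pH 5–6. Phosphate buffers poorly at pH 3.5, and the epithelium will raise the apical pH over four hours, so the virus probably meets much milder acidity than the starting value. That fits a partial reduction. Hydroxypropyl methylcellulose adds a viscous layer that can slow viral access to cells and may also prolong the acidity.

Injury from five hours of acid or polymer could also lower yield. To account for the pattern through cell loss, however, the buffer would have to remove roughly 90% of productive capacity and the formulation 99%. Differentiated nasal epithelium has mucus, tight junctions and buffered medium beneath it, the acid load is small, and the polymer is a bland mucosal excipient. Transient ciliary slowing is plausible, but damage on that scale is unlikely and would be conspicuous by microscopy or epithelial resistance.

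Carryover into the plaque assay is another possibility, but treatment ends nearly a day before harvest, and any residue is then serially diluted in neutral medium. It is very unlikely to suppress plaques tenfold.

The likeliest explanation is therefore real inhibition of early infection, with acidic buffer giving about one log of protection, probably through inactivation of incoming virus, and the polymer adding another by hindering access to cells or sustaining the low pH. These three groups cannot show whether the two contributions are independent, or separate acidity from the effect of adding liquid. Neutral buffer with and without polymer, together with an apical pH reading at inoculation, would resolve that mechanistic detail.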